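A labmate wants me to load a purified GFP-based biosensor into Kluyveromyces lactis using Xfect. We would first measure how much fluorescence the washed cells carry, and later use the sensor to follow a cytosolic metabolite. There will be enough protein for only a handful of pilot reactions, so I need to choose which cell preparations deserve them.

Most people would reach for a wall-digesting enzyme and leave the kit's PBS alone. Yet Xfect moves something as big as β-galactosidase into intact baker's yeast and Candida utilis, and spheroplasts end up with similar totals, surface enzyme included. In C. utilis, the real gain comes from early-log cells in salt-free MES, which give roughly two and a half times the standard activity. GFP delivery improves in that buffer as well.

My bet is that K. lactis can keep its wall too, and I have a hunch that MES is worth a tube. I'll harvest below OD600 1 and divide the cells between PBS and salt-free 10 mM MES, pH 6.0. After premixing sensor and Xfect for 30 minutes, I'll incubate with cells for an hour at 30°C, alongside sensor-only controls. I'll wash, trypsinize and check under the microscope for leftover surface fluorescence, then confirm that the sensor responds in the cytosol.

Spheroplasts get a turn only if loading is inadequate. The first four reactions go to intact cells.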